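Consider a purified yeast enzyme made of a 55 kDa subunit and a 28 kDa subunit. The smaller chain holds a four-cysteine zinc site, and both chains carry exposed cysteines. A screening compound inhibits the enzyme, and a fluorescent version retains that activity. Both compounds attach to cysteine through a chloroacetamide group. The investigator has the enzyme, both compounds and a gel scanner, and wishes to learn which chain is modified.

First consider whether the label can move once attached. Rabeprazole-type probes at zinc sites form disulfides, which free thiols can cleave or pass to another chain. Such probes call for brief labelling with N-ethylmaleimide present from the outset. A chloroacetamide, however, forms a stable thioether that does not undergo thiol-disulfide exchange. The ordinary order of labelling first and quenching afterwards is therefore correct. Capping thiols beforehand could block the very cysteine that the inhibitor targets.

1. Exchange the enzyme into 50 mM HEPES, 150 mM NaCl, pH 7.5, at about 0.2 mg/mL. Omit thiol reductants, which consume the probe, and chelators, which may disturb the zinc site.
2. Add fluorescent compound to separate aliquots at several concentrations around that needed for inhibition. Keep the solvent concentration constant and include a solvent-only sample.
3. Prepare a competition sample by incubating the enzyme with excess unlabelled inhibitor before adding the fluorescent version.
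4. Incubate at room temperature in the dark for the time known to produce inhibition. Thirty minutes is a reasonable starting point.
5. Stop the reactions with reducing SDS sample buffer and heat them. The thioether survives this treatment.
6. Separate the chains by electrophoresis, scan the fluorescence, and stain for total protein to confirm band identity and equal loading.

The chain that labels at low concentrations and loses its signal in the competition sample is the likely target. Bands that appear only at high concentrations and resist competition usually reflect nonspecific alkylation. If both chains fluoresce, each has reacted directly, because this label cannot pass between them. Peptide mapping by mass spectrometry, followed by mutation of the modified cysteine, can then establish the residue and whether its modification explains the inhibition.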